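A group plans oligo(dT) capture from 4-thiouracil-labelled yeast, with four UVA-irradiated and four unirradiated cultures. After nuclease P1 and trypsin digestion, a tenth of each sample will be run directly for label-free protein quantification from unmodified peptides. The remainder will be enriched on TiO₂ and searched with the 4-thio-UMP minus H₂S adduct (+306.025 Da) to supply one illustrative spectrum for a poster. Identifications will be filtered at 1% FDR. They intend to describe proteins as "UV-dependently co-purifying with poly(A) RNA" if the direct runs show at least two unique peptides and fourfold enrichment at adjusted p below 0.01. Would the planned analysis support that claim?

The phrase "UV-dependently co-purifying" requires that more of a protein be recovered by oligo(dT) capture after irradiation than without it. It does not assert direct contact with RNA or identify a crosslinked residue. A protein carried along by a crosslinked partner would still fit, so indirect association does not undermine the wording.

The evidence comes from the unenriched tenth of each sample. Crosslinking modifies only a small part of a captured protein, leaving most tryptic peptides available for ordinary identification and quantification. Using a tenth may lose some scarce proteins, but that shortens the list without invalidating its members, and no claim of completeness is made. Both groups are labelled with 4-thiouracil, so effects of the label are shared, while the unirradiated cultures account for proteins that stick to beads or survive washing without crosslinks.

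Sparse controls are a possible difficulty, since proteins absent from them have poorly defined fold changes. However, consistent detection after irradiation and absence without it is the expected form of UV dependence, and the claim does not rest on an exact ratio. Four cultures per condition, a fourfold threshold and an adjusted p below 0.01 guard against sporadic differences. Two unique peptides, on top of 1% FDR filtering, make mistaken identities unlikely to contribute much.

The adduct search is narrower. Subtracting H₂S, at 33.988 Da, from 4-thio-UMP, at 340.013 Da, gives the stated 306.025 Da. Searching for that mass alone will miss peptides carrying longer RNA remnants or other products, and TiO₂ will also enrich ordinary phosphopeptides. Those limitations would matter if the enriched fraction determined which proteins were listed or supported a survey of binding sites. Its only job is to provide a poster spectrum, and even failure to obtain one would leave the protein comparison intact.

The planned analysis supports the claim as worded for proteins meeting the stated criteria, and the group can proceed with it unchanged.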